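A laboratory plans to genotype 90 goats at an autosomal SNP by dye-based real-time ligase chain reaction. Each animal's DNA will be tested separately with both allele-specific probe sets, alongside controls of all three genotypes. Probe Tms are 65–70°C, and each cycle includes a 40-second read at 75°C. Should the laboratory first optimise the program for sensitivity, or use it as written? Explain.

Model answer: Fluorescence is collected while the enzyme is active, and such intervals can generate unwanted product that later cycles amplify. In this method, ligase probably joins transiently paired probes during the read, even above their Tms. Ten seconds more can roughly triple the detection limit, to a few tenths of a percent.

That causes errors only when the true allele fraction lies near the background, as in large pools. An individual goat carries an allele at 0%, 50% or 100%, so even a heterozygote stands about a hundredfold or more above it. Greater sensitivity would change no call.

The laboratory should run the program as written and assign genotypes against the three controls.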